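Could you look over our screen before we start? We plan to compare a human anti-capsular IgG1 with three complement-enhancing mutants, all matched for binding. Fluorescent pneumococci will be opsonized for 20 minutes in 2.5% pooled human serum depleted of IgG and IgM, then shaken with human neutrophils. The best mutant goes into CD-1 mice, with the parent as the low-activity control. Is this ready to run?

Natural anti-pneumococcal antibodies would be the usual concern, but your depletion takes care of those. I am more interested in the fact that an essential ingredient changes species between your screen and the experiment it serves. A molecule that cooperates poorly with one species' version may do respectably with another's, so a measured improvement needn't survive the move intact.

Your screen supplies human complement, while the animals supply their own. A parent IgG1 that barely registers in human serum can be active in mouse serum and protective in mice, probably for that reason. The evidence is limited to one antibody and its variants, and the mutant still wins at equal doses. Even so, you could overstate its lead and find your control group surviving.

Add an arm with 2.5% CD-1 serum before you begin. That concentration is sufficient with human neutrophils. Run all four antibodies in twofold steps from 8 µg/mL, and give the mouse serum its own heat-inactivated set (56°C, 30 minutes). Select on the mouse curves. In the animals, use an irrelevant IgG1 as the negative control, and treat the parent as a potentially active drug, tested at the mutant's dose and at triple it.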